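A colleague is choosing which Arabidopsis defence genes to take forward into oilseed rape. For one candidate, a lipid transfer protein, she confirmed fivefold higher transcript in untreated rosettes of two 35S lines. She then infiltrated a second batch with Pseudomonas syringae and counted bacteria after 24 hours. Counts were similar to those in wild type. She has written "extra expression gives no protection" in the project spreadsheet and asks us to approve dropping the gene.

The decision should wait, because we do not know whether the infected plants differed in expression. Induction of the native gene can wipe out a fivefold transcript lead. The 35S contribution can itself shrink, persist or grow during the first day, so untreated rosettes could mislead in either direction. Labs disagree for reasons nobody has established, and support for a decline is slight, so she needs to test these lines.

She should repeat the infection with both lines and wild type, including untreated and time-matched mock plants. She should sample infiltrated leaves at 14 to 20 hours and at 24 hours, sharing the final leaves with the bacterial counts. Total transcript and protein, native plus transgenic, should be normalised to references verified as stable under infection.

Dividing each infected line by infected wild type gives its real overexpression. Dividing it by its own mock gives retention. If protein stays well above wild type and counts still match, dropping the candidate is reasonable. If the excess vanishes, her experiment has not tested whether sustained extra protein protects.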